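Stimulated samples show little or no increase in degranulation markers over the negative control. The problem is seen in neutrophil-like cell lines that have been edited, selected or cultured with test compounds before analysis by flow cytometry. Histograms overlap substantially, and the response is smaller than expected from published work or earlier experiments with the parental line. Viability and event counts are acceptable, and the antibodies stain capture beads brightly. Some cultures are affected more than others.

The likeliest cause is incomplete differentiation, since editing, selection and prolonged culture can all change how well these lines mature. Run an affected culture beside early-passage parental cells, testing each with vehicle, 1 µM ionomycin, and cytochalasin B (5 µg/mL, 5 minutes) followed by fMLP (1 µM, 15 minutes).

1. Low CD11b and FPR1 with immature morphology indicate poor differentiation. Thaw earlier stocks, test for mycoplasma and differentiate without selection antibiotics. For HL-60 or PLB-985, try 1.25% DMSO for five to six days.
2. Failure in parental cells too suggests assay conditions. Use fresh stimulus at 37°C in buffer containing calcium and magnesium. Read CD63, since these two lines largely lack specific granules.
3. High unstimulated CD63 suggests prior activation or intracellular staining. Handle gently, rest cells for 30 minutes, and stain cold before fixing.
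4. Low unstimulated CD63 can follow disrupted kinase signaling, so a shared negative control may hide a real rise. Compare each culture with its own unstimulated cells.
5. Mature cells responding only to ionomycin suggest altered signaling, which may be real. Check with compound washout, independent clones, nontargeting controls and rescue of the edit. Add compounds after differentiation to separate maturation effects from acute inhibition. Measure supernatant myeloperoxidase before ranking release defects, since CD63 also travels on other vesicles.

If nothing responds, run fresh blood neutrophils and stain a permeabilized aliquot of your line for CD63. Capture beads show that the antibody is fluorescent, but not that it recognizes its antigen.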